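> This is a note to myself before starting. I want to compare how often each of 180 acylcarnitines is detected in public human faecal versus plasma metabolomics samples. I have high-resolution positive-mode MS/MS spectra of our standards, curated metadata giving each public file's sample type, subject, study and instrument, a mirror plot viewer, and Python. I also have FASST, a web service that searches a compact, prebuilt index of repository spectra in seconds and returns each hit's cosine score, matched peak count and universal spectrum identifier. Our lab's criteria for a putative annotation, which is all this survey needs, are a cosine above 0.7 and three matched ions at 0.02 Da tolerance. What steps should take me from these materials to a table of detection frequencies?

The direct route is to search each standard, keep hits with a cosine above 0.7 and three matched peaks, join the metadata and divide. That treats the numbers FASST returns as the ones you would get from the deposited spectra, which nobody has checked.

A compact index is likely to hold simplified spectra, and my understanding is that this kind of search bins peaks and discards weaker ones. That would matter little for compounds with many strong fragments. Acylcarnitines, as a matter of known chemistry, give a dominant ion near m/z 85.03, while the ions at 60.08 and 144.10 and the trimethylamine loss are often weak. A spectrum with four matching ions could therefore retain only two in the index and fail your rule. Removing unrelated peaks could also inflate a poor cosine.

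Would those errors cancel between sample types? Probably not, because which peaks survive depends on abundance and background, and both differ between faeces and plasma. Viewing mirror plots of accepted hits would not reveal the losses either. Isomers worry me less, since putative annotation allows you to group indistinguishable standards. I cannot tell how large the indexing effect is, but it is a credible risk to the comparison itself, and the identifiers let you avoid much of it.

Use FASST only to gather candidates. First define the eligible human faecal and plasma files, meaning indexed, high-resolution, positive-mode MS/MS runs. Search each standard at its precursor mass with a permissive cosine and the lowest available matched peak requirement. Then retrieve each candidate's original spectrum through its universal spectrum identifier, recompute the cosine and ion count in Python at 0.02 Da, and apply your lab's unchanged criteria to those values.

Join the passing hits to the metadata and collapse them to one detection per subject, sample type and compound. Divide by all eligible subjects, including those without hits, and tabulate counts and frequencies for faeces and plasma, both overall and by study and instrument.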